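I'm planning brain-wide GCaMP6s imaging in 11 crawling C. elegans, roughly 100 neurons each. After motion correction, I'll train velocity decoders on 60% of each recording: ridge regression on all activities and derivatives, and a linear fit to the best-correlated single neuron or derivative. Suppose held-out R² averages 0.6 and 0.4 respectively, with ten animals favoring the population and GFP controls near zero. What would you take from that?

I'd first ask whether a linear fit shortchanges the single neuron, since GCaMP6s saturates and some cells respond in only one direction of travel. To close the gap, a nonlinear fit would have to raise explained variance by half. That seems unlikely: a line already captures most of a monotonic relationship, and no transformation recovers speed while a neuron is silent. A sigmoid or spline fit would probably narrow the gap only modestly.

Crawling also deforms the head and changes fluorescence, which a large decoder could exploit. But near-zero performance in similarly imaged GFP animals makes motion, bleaching and correction artifacts implausible sources of an R² of 0.6. GCaMP6s additionally smooths activity, but both decoders share that limitation and both have derivatives available. With a contiguous test block, the smoothing should leak little across the split.

I'd take the result as good evidence that the recorded population predicts velocity better than its best single signal, consistently across animals and with about a third less residual error variance. The gain could come from complementary tuning, from averaging noisy measurements, or both. It wouldn't show that all those neurons drive locomotion, since some may simply report it.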